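When you label DNA during one-pot rolling circle amplification (RCA), using uracil-DNA glycosylase (UDG) to excise uracil and a light-up dye to trap the abasic sites, you might expect more dUTP to give more signal throughout. Instead, the ranking reverses with time. Higher dUTP fractions are brighter during roughly the first 100 minutes, but fractions below 2% are brighter in extended runs. A short pilot therefore picks the wrong condition for a long reaction.

This holds for M13mp18 amplified in solution at 37 °C with 1 mM combined dUTP and dTTP, 50 µM of the dye CCVJ-1, and 20 U/mL UDG. Under these conditions, use less than 2% dUTP for long runs, accepting a weaker early signal, and use higher fractions for readouts before about 100 minutes. Whether the reversal carries over to small circles, cells, or other dye and enzyme conditions isn't established.

One plausible reason is that high dUTP supplies labeling sites faster, while low dUTP spaces them better. In short duplexes, adding consecutive labels lowers fluorescence, whereas labels separated by two base pairs lose little or none. Such short-range dimming does not by itself explain an optimum below 2%, and high dUTP may also create more abasic sites than the dye can trap, leaving the DNA prone to breaking.

High dUTP is still right for primer extension on a short template with adenines several bases apart, where lowering the fraction lowers the signal. It is also right for nick translation read at 100 minutes, where 100% dUTP is brightest.

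For your own RCA setup, start with a titration, which is useful whatever the cause. Run 0, 1, 10 and 100% dUTP at constant combined dUTP and dTTP, and follow fluorescence for the full intended duration. Labeling is working if the signal rises clearly above the no-dUTP control. Compare the ranking at 60 minutes with the ranking at your endpoint. Also check your dye supply against the possible uracil sites, because a fully consumed 1 mM pool would yield more sites than 50 µM dye can trap at anything above 5% dUTP.

If the ranking holds, keep the early winner. If it flips, use the endpoint winner and stop relying on short pilots for that reaction.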